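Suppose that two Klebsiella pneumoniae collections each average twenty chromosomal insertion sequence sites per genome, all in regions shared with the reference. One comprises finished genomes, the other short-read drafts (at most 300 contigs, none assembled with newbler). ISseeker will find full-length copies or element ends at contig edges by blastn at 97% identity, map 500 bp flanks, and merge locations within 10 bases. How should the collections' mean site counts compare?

Let's draw an insertion with unique chromosome on either side. Short reads usually can't span a repeated element, so the assembler collapses its copies and breaks the contigs there. If we counted only full-length copies, we would badly undercount the drafts. But each flanking contig normally runs a little way into the element before stopping, and those ends are what ISseeker looks for. The break therefore usually preserves the junction we need.

Could we still lose sites? A stub might be too short to match, or a flank too fragmented to map. However, either junction can locate an insertion, so we generally have to lose both. With at most 300 contigs across roughly 5.5 Mb, most flanks should be long enough, and all these sites have a counterpart in the reference. Failures should mainly involve occasional clustered or nested elements.

Could we instead count the two flanks as separate sites? They map apart by the target duplication, which is nine bases or fewer for most common Klebsiella elements, so the ten-base merge handles that. Exceptions, such as adjacent deletions, affect finished genomes too.

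We should therefore expect similar means, close to twenty sites per genome in both collections, with at most a small shortfall in the drafts.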